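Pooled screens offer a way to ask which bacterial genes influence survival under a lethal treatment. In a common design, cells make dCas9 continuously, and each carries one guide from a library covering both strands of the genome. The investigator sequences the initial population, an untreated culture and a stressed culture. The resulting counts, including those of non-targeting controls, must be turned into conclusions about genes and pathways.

Separate the guides by strand before scoring, and read template-strand guides as partial loss-of-function alleles. Their mild repression leaves most genes unaffected, but highly dosage-sensitive genes, especially ribosomal genes, respond. These are also the genes whose strong coding-strand guides disappear before treatment, so an analysis restricted to strong guides misses them.

Express each response as log2(stressed frequency/untreated frequency). Average coding-strand guides where at least two have reliable untreated counts. Where an essential gene has lost these, average its template-strand guides and label the score accordingly. Subtract the non-targeting mean and divide by the non-targeting standard deviation. Assess significance with Mann-Whitney tests corrected for multiple comparisons. Template-strand guides should never serve as controls.

Display the weak guides by functional class. Translation genes are expected to shift toward tolerance together, although an unchanged gene may just be insufficiently repressed. Direct support is limited to antibiotics in one species, and slow growth can imitate enrichment. Verify protection by counting surviving colonies of inducible knockdowns adjusted to 50–90% of control fitness without stress.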